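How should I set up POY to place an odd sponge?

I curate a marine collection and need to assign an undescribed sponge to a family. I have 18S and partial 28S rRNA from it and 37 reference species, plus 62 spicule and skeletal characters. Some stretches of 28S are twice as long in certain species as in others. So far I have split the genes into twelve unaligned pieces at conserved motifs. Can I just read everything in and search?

**Best answer:** First fix every position whose homology secondary structure establishes. Otherwise POY can rearrange nucleotides to suit the spicule tree, even with equal costs, and you may never see that the genes place your sponge elsewhere. Unrelated species with similar sequence lengths can also cluster.

1. Align to structural templates within groups, then across groups. Fold unclear stretches with Mfold or RNAalifold, and verify stems through compensatory substitutions.

2. Load the regions that align confidently across all species as prealigned. Keep their gaps as a fifth state and use equal costs. This usually covers most sites.

3. Make each ambiguous loop, variable stem or slipped pairing its own unaligned fragment. Join a variable stem tip to its terminal loop, since nucleotides can move between them.

4. Separate alternative structures and insertions in different helices. Score each helix's presence or absence as one character, and exclude nucleotides of novel helices without counterparts.

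5. Search all partitions together, weighting morphology at one under equal costs.

6. If you try other costs, change them only in ambiguous fragments. Set the morphology weight to molecular tree length under that scheme divided by molecular tree length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.

7. Report Bremer support. Resampling under direct optimization draws whole fragments, so it isn't comparable with site resampling. Neither measure reflects alignment uncertainty.

Then run fixed sites, all molecules and morphology separately. Repeat the combined search unconstrained and, if possible, with another morphological matrix. Worry if strong molecular clades disappear while implied alignments change with the morphology. A shorter unconstrained tree proves nothing, because freer alignment lowers cost.

Evidence for this approach is limited and concerns stability rather than accuracy, so do run those checks. Morphology can still affect ambiguous fragments, and any structural misalignment stays locked in.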